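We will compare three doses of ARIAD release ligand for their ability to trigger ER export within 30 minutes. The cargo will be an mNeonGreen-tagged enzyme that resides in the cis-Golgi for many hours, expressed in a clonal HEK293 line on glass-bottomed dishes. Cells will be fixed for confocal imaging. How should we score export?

Review: Variable transfection need not worry us, since the line is clonal. The obvious score, Golgi enrichment, estimates flow from a standing pool, which misleads when material disappears soon after arriving. In yeast, a mark on new histones can fail to build up at repaired DNA, probably because enzymes promptly erase it.

Similarly, GluN1/GluN2A receptors can reach the surface without the Golgi enrichment seen with GluN1/GluN3A, possibly through fast transit. Results differ between labs, so that cargo calls for checking against surface staining at 60 minutes.

Such undercounting requires cargo that leaves or skips the compartment. Yours stops there for hours, far longer than the assay. Use the ordinary readout: stain GM130, divide mean mNeonGreen intensity inside that mask by the mean outside, and compare each dose with untreated cells.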